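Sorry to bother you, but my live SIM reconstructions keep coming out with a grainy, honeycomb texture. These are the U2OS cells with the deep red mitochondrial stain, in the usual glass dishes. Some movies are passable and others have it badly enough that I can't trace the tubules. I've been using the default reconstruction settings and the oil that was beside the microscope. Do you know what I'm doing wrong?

Most likely your raw images are too dim, so the reconstruction is amplifying noise into a honeycomb. Deep red stains can bleach quickly, and staining differences would explain why some movies are passable. Compare the raw frames from a good and a bad movie. If the bad one is dimmer, or the texture worsens as it fades, signal is the problem.

Choose brighter cells, collect more light per frame and take fewer time points. Also raise the Wiener or noise filter setting in steps until the texture fades without merging tubules. That costs a little resolution, but may rescue your existing movies.

The oil is my next suspect, especially if bright cells look bad from the first frame. Oil intended for 23°C is mismatched at 37°C, which weakens the stripe contrast. Look for halos or uneven blur above and below focus, and ask the facility for the right oil, collar setting and calibration for deep red at your temperature. Check that the dishes are #1.5 glass, too.

If the artefacts mainly follow moving tubules, shorten the exposures and use fewer z planes.

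Next session, bring a fixed sample with a bright deep red label. If that also reconstructs badly, have the facility check the alignment. SIMcheck in Fiji is useful for separating weak signal from poor stripe contrast.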